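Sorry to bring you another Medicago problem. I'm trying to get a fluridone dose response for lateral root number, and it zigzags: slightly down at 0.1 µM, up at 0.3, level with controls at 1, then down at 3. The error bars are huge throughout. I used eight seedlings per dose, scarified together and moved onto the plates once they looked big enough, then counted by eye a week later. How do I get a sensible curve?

The zigzag is most likely noise, as eight seedlings is too few for a trait this variable in Medicago. Transferring them when they look big enough probably adds differences in starting age.

Scarify about twice as many seeds as you need, chill them imbibed for two or three days, and germinate overnight on inverted plates in the dark. Transfer on one day, choosing radicles of about 10 to 15 mm, and assign them randomly. Aim for 24 per dose across four plates, repeated three times. Use 0, 0.1, 0.3, 1, 3 and 10 µM with equal solvent, adding fluridone to cooled agar.

Mark each tip at transfer, then scan at four, seven and ten days and count from coded images, scoring above and below the mark separately. In Arabidopsis, fluridone can add laterals on existing root, apparently through a temporary auxin rise, while suppressing them on new growth. If Medicago does likewise, totals mix opposing responses. Record primary root length too, since fewer laterals may simply reflect a shorter root. Fit one curve per zone across doses, accounting for plate and run.

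Before repeating, plot your existing counts by plate. If whole plates stand apart, suspect drying, position or dosing, and shuffle positions next time. If controls have only two or three laterals, grow them longer, keeping the early scans. Bleaching of new leaves should increase steadily with dose, so if that zigzags too, remake the dilutions.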